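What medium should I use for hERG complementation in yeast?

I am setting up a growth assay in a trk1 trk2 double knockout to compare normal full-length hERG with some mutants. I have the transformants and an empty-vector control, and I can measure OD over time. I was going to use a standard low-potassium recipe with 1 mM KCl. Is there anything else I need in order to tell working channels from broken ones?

You need more potassium, so start at about 7.5 mM. Your recipe is fine for cells with efficient uptake, but hERG typically needs 5–10 mM. With 1 mM, working and broken channels both give you no growth. The probable cause is that hERG needs depolarisation to open, while yeast sits near −200 mV.

Aim a little under the point where your empty vector can grow unaided. To find it, wash both controls well and run a KCl series from 0 to 100 mM in your real medium, sampling closely between 2 and 20. Give them four or five days at room temperature. Fit ln(OD minus blank) against time, then keep the concentration where hERG most reliably beats the vector by the widest margin and the vector hardly moves. If both are flat, add potassium, and if both grow, cut it.

Test your mutants there, with a known dead channel and a 100 mM health check. People get mixed results with this system, so prove that normal hERG rescues in your hands first.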